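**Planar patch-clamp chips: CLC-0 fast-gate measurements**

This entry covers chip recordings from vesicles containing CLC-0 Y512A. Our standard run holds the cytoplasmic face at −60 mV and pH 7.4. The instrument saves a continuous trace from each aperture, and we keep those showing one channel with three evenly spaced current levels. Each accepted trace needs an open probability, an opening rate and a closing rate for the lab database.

Do not enter the software's whole-trace statistics. Y512A's slow gate still closes frequently in this protocol, lowering the apparent open probability and opening rate. Step 4 is the essential correction.

1. **Choose C212S when the project allows.** It rarely produces long closures under these conditions. Support for this preference is limited to one voltage, so examine each preparation. Both mutants inactivate more at pH 5.

2. **Make two filtered copies.** Inspect one at 5 Hz, where fast flicker averages away and slow closures stand out. Idealize the other at 100 Hz to preserve fast events.

3. **Measure the fast closed-time constant, τ₀.** Plot how many zero-current dwells outlast each duration, using a logarithmic count axis. Fit only the first straight stretch, because inactivation lifts the tail.

4. **Exclude every zero-current event exceeding 5τ₀, usually about 50 ms.** Remove its full duration and both adjoining transitions. Manual editing fails because slow closures below 200 ms resemble the longest fast ones. This rule costs under 1% of genuine fast closures. Refit τ₀ after changing voltage, chloride, pH or temperature, since each affects gating.

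5. **Calculate from what remains.** Let Tᵢ be time with i pores open and Nᵢⱼ the number of transitions from i to j. The factors of two make these per-pore values.
   - Open probability is Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
   - Opening rate is α = (N₀₁ + N₁₂)/(2T₀ + T₁).
   - Closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁).

6. **Correct for missed events when dwells approach the dead time.** Filtering otherwise hides transitions.

7. **Test the result.** Independent pores give occupancies of (1−Po)², 2Po(1−Po) and Po², with τ₀ ≈ 1/(2α) and N₁₂/T₁ ≈ α. If these fail, fit explicit inactivated states, because very brief slow closures escape any cutoff.

8. **Log the excluded time fraction and results from 4τ₀ to 10τ₀.** The threshold is a convention, so others need to see its influence.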